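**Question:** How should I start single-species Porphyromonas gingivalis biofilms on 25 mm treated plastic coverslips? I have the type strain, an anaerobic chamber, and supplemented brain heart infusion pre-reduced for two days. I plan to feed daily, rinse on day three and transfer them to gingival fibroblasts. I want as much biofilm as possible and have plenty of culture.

**Best answer:** Most people would worry about oxygen, but your chamber and reduced medium cover that.

I would watch the combination of wanting maximum product and having unlimited starting material. Many formation processes work best at moderate drive and deteriorate beyond it. In premixed magnesium phosphate bone cement, grinding the powder finer can nearly eliminate the desired water-rich mineral, probably because water gets in less easily.

Your equivalent temptation is to pour in cells, which could leave you nothing to transfer. Dense P. gingivalis inocula can give less biofilm or none, although this rests on one laboratory's observation and nobody knows why.

Wash a 48-hour culture once in PBS, resuspend it in your medium, and seed at an A600 of 0.01. That establishes well over 72 hours, even with three-quarters of the medium replaced daily. Rinse once, gently. If wells turn cloudy but coverslips stay bare, try 0.003 before going higher.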